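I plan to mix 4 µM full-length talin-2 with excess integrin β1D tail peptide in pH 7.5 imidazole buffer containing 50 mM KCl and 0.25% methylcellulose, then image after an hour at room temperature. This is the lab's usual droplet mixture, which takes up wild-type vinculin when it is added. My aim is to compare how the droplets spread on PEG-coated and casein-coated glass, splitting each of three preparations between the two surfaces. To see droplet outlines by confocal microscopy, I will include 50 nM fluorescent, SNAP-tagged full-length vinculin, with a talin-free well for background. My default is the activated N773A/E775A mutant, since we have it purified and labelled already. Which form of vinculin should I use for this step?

The vinculin only has to mark the droplets here, so what matters is whether the mutant will enter them and whether it could distort the comparison between surfaces.

Entry seems a safe expectation. Your mixture already takes up wild-type vinculin, and N773A/E775A loosens the head–tail autoinhibition while leaving the talin-binding site intact, so it should bind talin at least as readily.

The more serious possibility is that activated vinculin changes the droplets, since it can engage talin more strongly and add connections that affect viscosity or surface tension. At comparable concentrations of the two proteins, that would concern me. But 50 nM against 4 µM is one vinculin per 80 talins, each with about eleven potential vinculin-binding sites. Even if only a tenth of the talin condensed and all the vinculin joined it, only about one percent of those sites would be occupied. There is also no actin for the released tail to crosslink, and talin and the peptide form droplets without vinculin's help. I would therefore expect any change to be small, and each split preparation carries the same tracer onto both surfaces.

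Could the mutant instead stick to one coating and create a false outline or change its wettability? Both coatings are there to suppress adsorption, and the tracer is competing with 80 times as much talin. Your talin-free well gives you a view of tracer background and aggregates, while a thin adsorbed film should be distinguishable in confocal sections from a droplet extending above the glass.

Wild-type vinculin would be preferable if you were measuring how vinculin is recruited or activated, because the mutation bypasses that regulation. For outlining droplets, it offers little in return for another purification and labelling.

Use the labelled N773A/E775A mutant you already have, at 50 nM as planned.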